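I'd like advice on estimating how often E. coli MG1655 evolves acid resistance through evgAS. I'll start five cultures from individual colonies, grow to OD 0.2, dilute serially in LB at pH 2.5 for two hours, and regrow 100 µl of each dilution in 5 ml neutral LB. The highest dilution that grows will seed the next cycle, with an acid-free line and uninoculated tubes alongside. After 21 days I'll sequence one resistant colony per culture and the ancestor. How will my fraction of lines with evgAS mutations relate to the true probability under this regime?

Let's start with what counting parallel lines assumes. The method suits asexual microbes founded from single cells, kept apart and given the same selection, so that each line is one independent trial. MG1655 started from separate colonies fits well.

Could we still count one mutation twice? A variant fixed in the stock would appear in the sequenced ancestor. A rare one would have to found at least two of our five colonies, which is very unlikely without prior acid selection. Cross-contamination deserves more thought, because a resistant intruder could take over. However, it needs an actual transfer between tubes, and the uninoculated tubes would reveal frequent lapses. The genomes give us a further check, since shared ancestry should usually leave the same evgAS allele plus shared incidental mutations. An identical evgAS change alone could simply be parallel evolution.

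We also rely on one colony representing its line. Regrowing the highest surviving dilution repeatedly squeezes each population through a few cells, so by day 21 one lineage will usually dominate. Those bottlenecks influence which mutations win, but they are part of the regime whose probability we want.

So we can treat the fraction as an approximately unbiased but coarse estimate of the probability that a line ends this regime carrying an evgAS mutation. It moves in steps of 0.2, and even five out of five gives an exact 95% interval of about 0.48 to 1. More lines would narrow that, but the design needs no systematic correction.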